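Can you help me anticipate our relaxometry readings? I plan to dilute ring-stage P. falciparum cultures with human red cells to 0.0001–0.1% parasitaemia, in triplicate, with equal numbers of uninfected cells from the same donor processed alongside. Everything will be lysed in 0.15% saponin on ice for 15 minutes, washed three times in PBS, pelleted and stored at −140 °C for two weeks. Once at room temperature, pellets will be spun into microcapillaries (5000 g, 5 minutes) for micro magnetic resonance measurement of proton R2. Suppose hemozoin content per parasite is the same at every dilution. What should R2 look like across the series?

My first thought is that R2 depends on hemozoin concentration in the measured pellet. If saponin left only parasites, every dilution would give the same material in different amounts, and R2 could be flat. But saponin also leaves red cell membranes. Even at 0.1%, there are a thousand cells' worth of membrane, very roughly a femtolitre each, for every ring of a few femtolitres. Washing would have to remove over 99% of that for parasites to dominate. With equal starting cell numbers, I expect similar pellets whose hemozoin concentration tracks parasitaemia.

Could freezing distort that? Hemozoin is a robust crystal, and little chemistry occurs at −140 °C. Thawing could alter packing or oxidise residual haemoglobin to paramagnetic methaemoglobin, but three washes remove most haemoglobin, and the same-donor controls undergo the same treatment. Storage should therefore mainly shift the shared baseline. Reversing the trend would require an effect that varied with dilution, which is unlikely when every sample starts at least 99.9% uninfected.

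I expect R2 to rise with parasitaemia from the uninfected baseline, with the highest value at 0.1%. The excess over baseline should be roughly proportional to parasitaemia, so total R2 will not change tenfold per step, and a logarithmic parasitaemia axis will show a flat start followed by an upward bend. Rings contain little hemozoin, so the rise may be modest and the lower dilutions may overlap the controls. The actual detection limit has to come from your measurements.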